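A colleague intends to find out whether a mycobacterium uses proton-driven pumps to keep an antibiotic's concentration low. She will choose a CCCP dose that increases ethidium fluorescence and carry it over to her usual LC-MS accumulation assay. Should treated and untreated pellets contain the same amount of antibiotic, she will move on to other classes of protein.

The final decision is the part to change. A dose that works on ethidium can leave a drug unmoved even when a protein from a proton-driven family limits its accumulation. This happens with linezolid and MAB_2303 in Mycobacterium abscessus, so she should check before trusting CCCP in her system.

Her dye control belongs in the same culture, medium, density and incubation period as the antibiotic, each tested with and without CCCP. If it fails there, she should try thinner suspensions or a CCCP titration.

More importantly, she should test the candidates individually. She can induce CRISPR interference for 18–24 hours, confirm sensitization and measure the antibiotic against uninduced, non-targeting and same-family non-hit controls. Accumulation is pellet signal divided by the product of initial medium signal and optical density, with both signals normalized to an internal standard. A replicated rise that is reversed by a guide-resistant operon, but not by a similarly expressed, predicted inactive one, implicates the protein without proving direct transport.

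The plan can proceed with "no detectable CCCP effect" as its negative conclusion and the pumps still under consideration.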